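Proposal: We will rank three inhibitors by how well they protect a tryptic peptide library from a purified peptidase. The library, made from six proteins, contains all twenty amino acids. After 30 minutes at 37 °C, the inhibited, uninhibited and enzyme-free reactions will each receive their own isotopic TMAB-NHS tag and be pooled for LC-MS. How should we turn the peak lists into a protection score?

Review: A chemical treatment stands between your reactions and your readings, and its reagent differs from tube to tube. Such treatments can alter groups besides their target, leaving less of the expected molecule. Chemists meet this when linking amino esters with heat and base: pure ingredients give mixed stereoisomers, probably because the base also removes protons at the stereocentres.

Your vulnerable groups are side chains. If one tag consumes more peptide than the others, its inhibitor will seem to protect poorly, and you could discard the best compound.

Specifically, impurities in TMAB-NHS can iodinate Tyr and His and cyanylate Cys. Include these changes in the search (+125.897 or +251.793 Da for iodination, +24.995 Da for cyanylation). Build the score only from peptides lacking all three residues, and budget for losing about half the library. Removing just the modified peaks would leave their depleted parents in the score, so the unmodified forms must go too.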